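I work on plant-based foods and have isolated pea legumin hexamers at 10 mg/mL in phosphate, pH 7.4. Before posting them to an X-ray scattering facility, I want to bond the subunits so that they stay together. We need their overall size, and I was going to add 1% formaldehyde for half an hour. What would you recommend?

A scattering curve includes any aggregates your preparation creates, and 1% formaldehyde can create them within ten minutes, exaggerating legumin's size. Switch to freshly dissolved BS³, which normally leaves curves intact for up to an hour at 1-10 mM. Give it 30 minutes at 1 mM, then add Tris, pH 8, to 30 mM. If only formaldehyde is possible, allow 10-20 minutes at 0.1% before quenching with 500 mM Tris, pH 8. Post untreated legumin and matching buffers too, and accept the size only if treatment adds no low-angle intensity.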